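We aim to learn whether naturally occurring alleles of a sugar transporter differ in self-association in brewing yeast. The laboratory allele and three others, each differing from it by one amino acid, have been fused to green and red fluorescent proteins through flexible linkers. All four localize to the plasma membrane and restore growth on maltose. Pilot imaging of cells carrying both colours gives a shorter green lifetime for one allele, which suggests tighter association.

The primary outcome will be FRET efficiency calculated within each allele. Raw lifetimes will not be treated as evidence of association, because a single distant substitution can alter the donor's intrinsic lifetime as much as energy transfer would. Growth on maltose does not exclude this. The cause and prevalence of the effect are unknown, and the pilot allele may simply have a shorter baseline.

1. Every imaging day will include eight strains, one green-only and one two-colour strain per allele, along with a non-interacting membrane pair.
2. We will inspect the four green-only lifetimes first. An allele lying outside replicate variation will be resequenced and have its emission spectrum recorded.
3. Efficiency will be E = 1 − τDA/τD, where τDA is an allele's amplitude-weighted membrane lifetime with acceptor and τD is the same allele's value without it.
4. We will vary acceptor expression, measure it, and compare alleles at matched low densities against the crowding control.

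Tighter association will be reported only if the higher efficiency persists with the allele's own reference and an independent assay agrees.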